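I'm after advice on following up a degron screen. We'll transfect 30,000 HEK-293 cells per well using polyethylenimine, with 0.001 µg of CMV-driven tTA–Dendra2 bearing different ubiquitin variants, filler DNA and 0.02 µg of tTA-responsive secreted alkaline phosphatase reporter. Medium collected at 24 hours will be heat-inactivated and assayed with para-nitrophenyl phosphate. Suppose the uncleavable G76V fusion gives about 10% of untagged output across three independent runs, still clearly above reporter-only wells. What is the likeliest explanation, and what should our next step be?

I know that G76V prevents deubiquitinases from efficiently removing the N-terminal ubiquitin, leaving it available for chain extension and proteasomal targeting. Less tTA, and so less reporter, is what I would expect.

Could the tagged wells simply contain sicker cells? Normalising to untagged output wouldn't cancel that, but toxicity would have to remove about 90% of the transfected cells' secretory output. With just 1 ng of construct and otherwise matched DNA and polyethylenimine exposure, I find that implausible.

I also wonder whether the attached ubiquitin makes each tTA molecule less active. It might contribute, but tTA generally tolerates fusions, and tenfold inhibition is much less likely than this established degradation signal working normally.

My reading is that the fusion is degraded through the ubiquitin fusion degradation pathway, with enough tTA surviving to drive some transcription. Next I would measure its half-life by photoconverting Dendra2 and following loss of red fluorescence alongside the untagged construct, with and without brief proteasome inhibition. If 1 ng gives too little fluorescence, I would raise the dose equally for both. I expect faster decay for G76V, slowed by the inhibitor.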